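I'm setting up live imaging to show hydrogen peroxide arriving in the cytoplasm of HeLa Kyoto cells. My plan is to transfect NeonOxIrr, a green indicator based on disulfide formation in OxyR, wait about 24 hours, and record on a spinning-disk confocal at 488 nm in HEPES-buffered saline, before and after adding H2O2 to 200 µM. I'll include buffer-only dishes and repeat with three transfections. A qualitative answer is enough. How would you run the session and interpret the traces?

Peroxide enters HeLa cells quickly and oxidises the OxyR cysteines, brightening the indicator. Green fluorescent proteins can also respond to pH, so could that mimic the signal? It would take a rapid, substantial alkalinisation. Peroxide at 200 µM will not shift the buffered saline's pH, and its effect on the cytoplasm over a few minutes tends to be slight acidification, which would dim the signal. OxyR reacts far faster with peroxide than ordinary cellular targets do, and your buffer dishes cover addition artefacts and bleaching.

Choose healthy, moderately expressing cells, use low laser power, and leave detector headroom for brightening. Image every 5–10 seconds, collect two minutes of baseline, gently mix in freshly diluted peroxide, and record for another ten minutes. Subtract background, divide each cell's cytoplasmic signal by its baseline, and summarise by transfection.

Expect a rise within seconds to a few minutes, then a plateau, while buffer traces stay nearly flat. That pattern shows hydrogen peroxide reaching the cytoplasm.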